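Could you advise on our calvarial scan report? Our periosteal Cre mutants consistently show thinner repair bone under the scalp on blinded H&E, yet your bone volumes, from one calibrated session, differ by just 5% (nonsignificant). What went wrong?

Most likely our bone volume measurement diluted a real, localized effect. In small mouse parietal defects, over half the new bone can form on the dural surface, which a periosteal driver such as SMA-CreERT2 barely reaches. Total volume also counts any original bone at the rim. If the outer layer contributes a tenth of the total, losing half of it changes the total by only 5%. I would need to check the analysis region to confirm this, but I would not discount your blinded histology.

These are the possibilities, likeliest first.

1. The region pooled different compartments. We should realign the existing scans, include the defect plus at least 0.5 mm of flanking bone, and separate the outer surface, leading edge and dural surface. Reporting volume and thickness for each would show their shares in your model and also reveal any dural compensation.
2. Segmentation missed the thin repair bone. Young woven bone can fall below a threshold suited to mature bone, and layers under about three voxels thick are measured poorly. We should inspect grayscale overlays and try lower thresholds equally in both groups.
3. The methods sampled different things. Mutant bone could be thinner but broader or less porous, leaving volume similar. Oblique or off-center sections can also alter thickness, although that is unlikely to track genotype consistently.

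The quickest test is to match your H&E sections to the corresponding scan slices in three or four mice per genotype. If thinning appears in the segmented image, the region or summary measure hid it. If it appears only in grayscale, the threshold is responsible. If the layer is visible only on H&E, it is unmineralized or below our resolution.

Please send the section images, animal IDs, section positions and drill diameter so we can fix the rules and reanalyze everyone blind. Decalcified samples cannot usefully be rescanned, but cement lines on H&E separate new from old bone better than our threshold does. Trace new bone area in each compartment at three to five evenly spaced levels, averaged per mouse, and compare genotypes within each.

Check that losses match recombination in injured reporter mice, using your deletion tamoxifen schedule if the driver is inducible. For future cohorts, prespecify new bone in the labeled compartments as primary and total volume as secondary.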